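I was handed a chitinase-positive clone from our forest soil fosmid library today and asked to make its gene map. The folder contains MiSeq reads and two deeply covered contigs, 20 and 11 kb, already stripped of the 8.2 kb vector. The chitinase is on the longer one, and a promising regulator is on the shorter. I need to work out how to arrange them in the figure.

I cannot assume they belong together. Each could be a separate insert, perhaps from a different species, with a full backbone at both boundaries. Assembly would have collapsed those copies before trimming removed them. Does length help? No, because 39.2 kb with one backbone and 47.4 kb with two are both packageable.

I will restreak, get long reads and close the untrimmed circle, checking that reads bridge every backbone between unique flanks. A digest cutting only once per backbone should confirm the count. I will draw separate maps unless I find a vector-free join.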